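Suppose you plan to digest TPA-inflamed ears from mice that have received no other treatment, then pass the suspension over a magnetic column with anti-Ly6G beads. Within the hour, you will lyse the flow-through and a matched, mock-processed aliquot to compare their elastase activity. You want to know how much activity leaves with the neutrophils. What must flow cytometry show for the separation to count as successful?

A quick reading would mistake the flow-through's higher monocyte percentage for added cells. Start with M monocytes among T cells and remove N neutrophils. The share climbs from M/T to M/(T − N), although M is unchanged.

A real gain requires a supply. Living TPA-treated mice injected with murinized anti-Ly6G do gain blood monocytes, but your antibody first meets the cells in a tube, where M can only hold or fall.

Therefore, check residual neutrophils with markers other than Ly6G, and calculate recovery as non-neutrophils out divided by non-neutrophils in. If both are satisfactory, run the assay.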